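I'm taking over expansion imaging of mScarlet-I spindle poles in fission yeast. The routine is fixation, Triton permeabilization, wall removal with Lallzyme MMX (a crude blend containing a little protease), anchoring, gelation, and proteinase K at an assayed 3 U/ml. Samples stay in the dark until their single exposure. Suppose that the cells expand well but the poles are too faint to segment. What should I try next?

Most people would blame bleaching by light, but these samples see almost none before the image is taken.

What I notice is that one candidate for the damage does the same chemistry as a later, necessary step, which is already running at its lower limit. An unintended reaction can be harmful and useful at once, and suppressing it removes both effects.

That makes me wary of putting PMSF in the Lallzyme. Its protease probably shares the work of homogenization, and at this proteinase K dose, inhibiting it leaves cells warped or far short of fivefold. Lowering proteinase K does much the same. Either way I'd give up the resolution that I'm expanding for. The way out is a particular fact about these cells: Lallzyme costs appreciable fluorescence after Triton, and hardly any without it, perhaps because the tag is then harder to reach.

So next time I'll drop the permeabilization and keep the wall digestion fully active, with no inhibitor. I'll also add fresh glutathione to the gel mix at 0.05% as a radical scavenger, remembering that 0.4% would stop it setting. Proteinase K stays at 3 U/ml for 30 minutes at 37°C. Measuring anaphase poles after each step should show where any remaining loss occurs, and I'll aim to retain a little under half the starting signal.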